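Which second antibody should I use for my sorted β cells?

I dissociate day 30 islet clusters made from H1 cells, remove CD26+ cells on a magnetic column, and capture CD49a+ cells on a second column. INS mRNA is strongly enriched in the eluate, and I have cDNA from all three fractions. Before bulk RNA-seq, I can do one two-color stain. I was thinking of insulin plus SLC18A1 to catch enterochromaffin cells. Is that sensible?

Use insulin plus somatostatin. It is easy to assume that δ cells wash through the second column, but they can elute with the β cells and account for much of the insulin-negative remainder. With SLC18A1 they would be anonymous nuclei, and you might credit their transcripts to β cells. Strong INS enrichment does not exclude this.

Plate sparsely so that touching cells do not appear double-positive, add DAPI, and score several hundred cells per preparation. Classify them as insulin-only (presumptive β), somatostatin-only (δ), both (polyhormonal) or neither. Divide each count by all DAPI+ cells. The first two fractions are your estimated purity and δ carryover.

Next, run INS, GCG and SST qPCR on your three fractions. An SST peak in the CD49a+ eluate supports co-purification. If many cells have neither hormone, or GCG stays high, follow up with SLC18A1 and glucagon when you have another aliquot.

Not every lab sees δ carryover, so let your own counts decide. If it is substantial, describe the sequenced material as β-enriched with δ cells.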